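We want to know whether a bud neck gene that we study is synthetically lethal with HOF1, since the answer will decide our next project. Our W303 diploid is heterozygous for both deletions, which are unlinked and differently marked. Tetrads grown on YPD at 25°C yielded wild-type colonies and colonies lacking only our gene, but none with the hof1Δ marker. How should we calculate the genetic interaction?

Among N spores, meiosis supplies about N/4 of each genotype. The expected colony count is therefore (N/4) × s, where survival s depends on genotype, temperature and medium. Dividing by the wild-type count cancels N/4:

R = mutant colonies / wild-type colonies ≈ s(mutant) / s(wild type).

If the deletions affect survival independently, then

expected R(double) = R(hof1Δ) × R(other deletion).

W303 hof1Δ spores die on YPD at 25°C, so this product is zero with or without an interaction. Your plates cannot answer the question.

The test requires R(hof1Δ) to approach one, and synthetic glucose medium lets most of these spores grow at 25°C. Dissect again onto fully supplemented, nonselective synthetic plates, allow about four to seven days at 25°C, and genotype even the smallest colonies. Maintain and score them on synthetic medium, because rich medium also damages established mutants.

Once both single mutants are recovered well, compare R(double) with the product. Consistently missing doubles, where many were expected, then support synthetic lethality under those conditions.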